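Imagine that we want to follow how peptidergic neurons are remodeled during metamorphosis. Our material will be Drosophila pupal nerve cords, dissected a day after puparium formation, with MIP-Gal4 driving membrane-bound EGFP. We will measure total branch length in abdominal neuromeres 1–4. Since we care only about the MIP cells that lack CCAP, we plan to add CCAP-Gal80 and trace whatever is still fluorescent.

Those four neuromeres should catch your eye, because their CCAP/MIP neurons also make bursicon, and that gives us a choice of suppressors. In wandering third-instar larvae, the choice matters. CCAP-Gal80 leaves some MIP-Gal4-driven EGFP in these cells, whereas Burs-Gal80 and Pburs-Gal80 each suppress it. If any such label were present in our pupae, we could end up tracing the very neurons we meant to omit.

Now, whether the bursicon lines also outperform CCAP-Gal80 in pupae is an open question. So we take one as our starting point and check it at the age we will measure. Collect MIP-Gal4, UAS-mCD8-EGFP animals with Burs-Gal80 and without any Gal80, age them for a day after puparium formation, and stain for EGFP. Add anti-MIP to find the cells, as one would in larvae. You want the neurons visible by their peptide in all four segments, green in the control and dark with Gal80, while your tracing targets stay labeled.

Build the Burs-Gal80 stock first, then, and start tracing when the pupal staining passes.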